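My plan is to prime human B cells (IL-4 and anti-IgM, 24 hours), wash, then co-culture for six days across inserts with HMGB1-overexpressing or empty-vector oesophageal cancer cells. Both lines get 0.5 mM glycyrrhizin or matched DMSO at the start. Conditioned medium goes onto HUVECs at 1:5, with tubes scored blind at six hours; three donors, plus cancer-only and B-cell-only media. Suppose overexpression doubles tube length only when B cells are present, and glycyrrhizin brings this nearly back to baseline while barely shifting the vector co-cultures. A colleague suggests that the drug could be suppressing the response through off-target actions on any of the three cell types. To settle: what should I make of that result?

Your colleague's concern deserves sizing up, because 0.5 mM glycyrrhizin is a substantial dose and the compound has other activities, including effects on membranes, steroid metabolism and inflammatory signalling. It also carries over, so the HUVECs could see roughly 0.1 mM. However, the drug-treated vector co-cultures contain the same three cell types with the same exposure. General toxicity or direct inhibition of tube formation strong enough to halve tube length should lower those readings too, and they barely move. Provided the vector media support measurable networks, that explanation is unlikely.

A narrower possibility is that glycyrrhizin blocks a pathway used only in the stimulated response, such as B-cell production of an angiogenic factor, while sparing basal tube formation. The vector control cannot exclude this. But that action would have to remove nearly all of the HMGB1-induced increment while leaving everything else alone, and binding to HMGB1, a known activity of the drug, explains the pattern more simply. Your evidence for HMGB1 also comes independently from overexpression.

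HMGB1 carried over in the medium might itself stimulate the HUVECs, but the overexpressing cancer-only medium should then increase tube length, and it does not. B-cell-only medium accounts for what priming contributes by itself.

I would take the result as good evidence that tumour-cell HMGB1 promotes angiogenic activity through a B-cell-dependent exchange of soluble factors, and that glycyrrhizin most likely reverses this by inhibiting HMGB1. Broad off-target suppression fits the data poorly. The experiment does not identify which cell makes the final angiogenic factor or prove that HMGB1 binds directly to the B cells. If you want to locate the drug's action, add it to untreated conditioned medium just before the HUVEC assay, but your main conclusion does not depend on that.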